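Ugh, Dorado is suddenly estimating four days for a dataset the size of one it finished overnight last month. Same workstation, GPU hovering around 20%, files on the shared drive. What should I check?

My best bet is that the GPU is waiting for data from the shared drive. Dorado normally keeps it close to fully occupied, and reading POD5 involves a lot of random access, which network storage handles badly, especially when it's busy.

To test this, copy a few POD5 files to a local SSD and basecall them with the same command, writing the output locally too. Let it get past model loading and batch size selection, then compare samples per second with the same files read from the share. If the GPU jumps to 90% or so, copy the whole dataset over and move the results back afterwards. If space is tight, work in batches.

If it's still slow locally, compare the command and Dorado version with last month's, which you can recover from the old BAM header using samtools view -H. Switching from hac to sup or adding modified base calling can cost severalfold in time, although that usually leaves the GPU busy. Low usage fits better with a small batch size, alignment bottlenecking on the CPU, or FAST5 input on an older version. Return the batch size to automatic, align separately, or convert to POD5, as appropriate.

Next, look at nvidia-smi and top. Another job, including MinKNOW's basecaller, may be holding GPU memory and forcing small batches, or tying up the CPU and RAM. Stop it if you can and restart Dorado so that it chooses the batch size again. Running nvidia-smi -q -d PERFORMANCE will also reveal thermal or power throttling. If nothing turns up, reboot and try last month's version on some of last month's data, which separates a machine or driver problem from a change in the dataset.

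You needn't lose what's already been called. Keep the partial BAM and pass it to --resume-from with the same model and options, writing to a new filename so that you don't overwrite it.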